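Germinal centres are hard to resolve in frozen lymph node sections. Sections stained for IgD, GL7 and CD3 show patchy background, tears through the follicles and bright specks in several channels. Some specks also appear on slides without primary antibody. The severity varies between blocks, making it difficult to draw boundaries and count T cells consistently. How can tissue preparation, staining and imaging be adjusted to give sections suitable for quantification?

Uneven fixation and freezing probably explain the tears and block variation. Fix nodes in 1% paraformaldehyde overnight at 4°C, sink in 30% sucrose, and freeze in OCT in dry-ice-cooled isopentane. Cut 8 to 10 µm sections onto charged slides at −20°C with a fresh blade. Holes persisting after a blade change suggest ice damage, so replace those blocks.

Specks without primary suggest secondary aggregates or autofluorescence, and an unstained section will distinguish them. Spin antibodies at 15,000 g for ten minutes, use Fc block with 5% serum, and keep sections wet. Switch to direct conjugates if background persists.

Image by confocal with fixed settings, masking autofluorescence using an empty channel. Outline GL7-positive, IgD-negative regions with CD3 hidden, then count CD3-ringed DAPI nuclei per area, excluding torn follicles and averaging per mouse.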